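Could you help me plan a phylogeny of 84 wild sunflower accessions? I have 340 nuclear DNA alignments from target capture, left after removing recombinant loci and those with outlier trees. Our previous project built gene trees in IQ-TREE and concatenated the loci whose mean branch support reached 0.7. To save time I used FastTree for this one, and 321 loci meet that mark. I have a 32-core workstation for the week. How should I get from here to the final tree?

Rescore the loci before you concatenate them. FastTree's SH-like supports tend to run much higher than IQ-TREE's SH-aLRT supports, even on the same 0–1 scale, possibly because its fixed model fits less well. A cutoff that removes about half the loci under IQ-TREE can remove almost none under FastTree, so your 321 passes may largely reflect the change of program.

1. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on all 340 alignments, one per core. Allow several times as long as the FastTree workflow, and restrict candidate models with `-mset` if necessary.
2. For each locus, add the internal branch supports and divide by their number, counting zeros. Divide the result by 100, and start with a cutoff of 0.7–0.75.
3. If you must keep FastTree, run `FastTree -nt -gtr -gamma` in double precision. Score about 50 representative loci with both programs, and find the FastTree cutoff that best reproduces IQ-TREE's decisions. Expect it to be higher. This calibration is untested, so verify it on other loci, and stay with IQ-TREE if the rankings differ greatly.
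4. Plot the scores and count the loci retained, so that you know how much the filter is doing.
5. Concatenate those loci and infer the tree in IQ-TREE, with model selection and several independent searches.
6. Compare it with a tree from all 340 loci. Agreement tells you little if the two sets are nearly identical, and filtering is not guaranteed to give a more accurate species tree.
7. Report the program, model, cutoff and retained fraction together.

Evidence for the size of the gap is limited and comes from closely related bacteria, so it may differ in sunflowers. After step 2, you can see your own gap by plotting the new scores against your existing FastTree scores.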